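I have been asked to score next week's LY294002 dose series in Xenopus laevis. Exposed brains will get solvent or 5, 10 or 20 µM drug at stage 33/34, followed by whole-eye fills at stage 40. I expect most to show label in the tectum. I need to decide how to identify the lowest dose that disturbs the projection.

Each fill superimposes many axons, so the tectum will be labeled even if only some arrive. At 20 µM, I should expect many to stop at the mid-diencephalic turn, leaving the onward tract about half as wide. My arrival score could miss that, and length might too if I follow only the leaders.

I'll therefore take blinded side views and divide the greatest width past the turn by the width straight across the turn. I'll include every well-filled brain, innervated or not, and judge each dose against solvent using both this ratio and my usual scores.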